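Human pluripotent stem cells grown on inactivated human mesenchymal feeders without added bFGF give more colonies after thawing when frozen as Accutase single cells than as collagenase clumps. The usual practice of preserving clumps, because isolated cells survive poorly, therefore costs colonies here if you harvest with collagenase and scraping. Adding bFGF to help recovery also backfires: thawed single cells form fewer colonies as the dose rises to the customary 4 ng/ml.

**How should I freeze and thaw these cultures?**

Start from cultures already growing without added bFGF. Dissociate them to single cells with Accutase, following the manufacturer's protocol, and freeze one well per vial. Thaw onto mesenchymal feeders and add no bFGF throughout the 12-day recovery.

Check pluripotency markers and karyotype before banking and after recovery, because more colonies do not guarantee quality.

**Why do single cells give more colonies?**

The cause is unknown. One untested explanation is that a well supplies more single cells than clumps, and that they take up cryoprotectant more evenly. A rival is that scraping damages or loses cells, in which case gently lifted clumps might do as well. Switching from scraped collagenase clumps gives more colonies either way.

**How far does this hold?**

It is established for the embryonic lines H1 and H9 and the induced line DF19, on adipose mesenchymal feeders in 20% knockout serum replacement medium formulated without ROCK inhibitor. DF19 recovers less well overall and can acquire trisomy 12 during prolonged culture on these feeders, with or without bFGF. Do not assume the advantage extends to other feeders, feeder-free culture or gently lifted clumps.

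**What if my setup differs?**

Compare methods before banking. Freeze matched wells as Accutase single cells and as your usual clumps. Thaw equal fractions into triplicate wells, with and without bFGF. By day 12, before colonies merge, count undifferentiated, alkaline phosphatase-positive colonies and estimate their total area. Switch if single cells give more colonies and at least as much area. Otherwise keep clumps, but troubleshoot if both recover poorly. Omit bFGF only if yield improves without more differentiation. This selects a method without identifying the cause.

**When is the usual approach right?**

Keep bFGF on mouse feeders and in defined feeder-free media, where it limits differentiation. Keep clumps for routine passaging when genetic stability matters most, since repeated single-cell passaging is linked to selection of abnormal clones. For banking cultures grown on mesenchymal feeders without added bFGF, freeze Accutase single cells and thaw them without bFGF.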